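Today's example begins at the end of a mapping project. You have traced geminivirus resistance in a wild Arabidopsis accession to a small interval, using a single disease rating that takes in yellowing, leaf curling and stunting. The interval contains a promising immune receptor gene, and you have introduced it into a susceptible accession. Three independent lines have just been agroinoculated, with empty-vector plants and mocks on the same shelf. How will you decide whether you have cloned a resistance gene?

Most people would reuse the mapping rating and look for plants as healthy as the donor, and that can throw away the correct gene. On its own, a gene may cut virus tenfold and nearly abolish one symptom while hardly touching another. The stubborn symptom then dictates your rating.

So give each plant three scores, one per symptom, from 1 for absent to 5 for severe throughout, and never merge them. Score blind against mocks at about 10, 14 and 28 days. Your benchmark is the empty-vector group. Test each symptom against it by Mann–Whitney, correcting for multiple comparisons. Then measure viral DNA in young leaves by qPCR and divide control load by line load.

If independent lines repeatedly carry less virus and improve in even one symptom, you have resistance, which you call incomplete if other symptoms remain. Confirm it without Agrobacterium, since a receptor might just block delivery. Which symptom will respond? The evidence comes from only one system, so find out from your own plants, and name that symptom before you repeat.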